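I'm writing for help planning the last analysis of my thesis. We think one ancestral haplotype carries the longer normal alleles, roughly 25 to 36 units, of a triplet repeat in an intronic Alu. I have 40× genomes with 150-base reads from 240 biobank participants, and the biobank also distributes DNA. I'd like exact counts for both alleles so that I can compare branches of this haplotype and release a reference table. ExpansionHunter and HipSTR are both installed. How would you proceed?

A quick table from either program could misstate the very alleles your thesis concerns. Each can disagree with long-read amplicons in something like two thirds of longer-allele carriers, though that figure may not transfer between loci. HipSTR tends to lose the longer allele, making your haplotype look too short. Don't assume ExpansionHunter errs in that direction.

Too few reads crossing the repeat is a likely cause. With coverage C, read length R, tract length L including neighboring homopolymers, and flank requirement F, expect (C/2) × (R − L − 2F)/R per allele. For L = 120 and F = 10, you get barely one, and Alu flanks lower that further. I would plan around long reads now.

1. Assign SNP haplotypes from your genomes and pick informative participants from each branch.
2. Order DNA for all of them, including confident homozygotes, who may have a hidden second allele.
3. Place long-range PCR primers in unique flanking sequence, amplify, and note product sizes on a gel.
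4. Purify and sequence the amplicons, aiming for around 3,000 repeat-spanning nanopore reads each. The lowest adequate depth is unknown. Basecall everything with a single model.
5. Run TRGT or a similar caller with one definition of the repeat's boundaries.
6. Look at the reads behind the calls, particularly any at odds with a band or haplotype. Allow for stutter and PCR's preference for short templates. If a long-haplotype carrier shows two short alleles, suspect dropout before a rare recombinant.
7. Have a subset sized by capillary electrophoresis before releasing the table as a reference. Deep nanopore counts can be a few units off at some repeats, and you need to learn how your locus and chemistry behave.

If you later want a short-read shortcut, even your own spanning-read counter, test it against the validated counts in a few dozen participants weighted toward long alleles. Assess exact matches for both alleles, missed alleles, and signed error by length. For anyone lacking both DNA and long reads, give approximate lengths only.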